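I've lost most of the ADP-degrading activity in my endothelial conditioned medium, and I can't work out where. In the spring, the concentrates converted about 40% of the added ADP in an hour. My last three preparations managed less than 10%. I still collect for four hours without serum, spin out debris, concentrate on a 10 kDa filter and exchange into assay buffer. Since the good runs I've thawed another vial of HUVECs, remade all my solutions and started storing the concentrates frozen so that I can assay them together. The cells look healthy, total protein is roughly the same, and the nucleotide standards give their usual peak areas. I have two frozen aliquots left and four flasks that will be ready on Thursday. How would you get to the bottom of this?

My first suspect is freezing, followed closely by the remade assay buffer, then the new cells. Thursday's harvest can separate these, so save your two aliquots until then.

Pool the medium from all four flasks and exchange half into your current buffer and half into buffer made independently from the spring recipe. Check calcium, magnesium and pH at 37 °C, since CD39-type enzymes need divalent cations, usually 1 to 5 mM. Keep part of each concentrate on ice, and freeze and thaw the rest your usual way. Assay all four that day at equal protein, alongside one old aliquot, a no-enzyme blank and apyrase as a positive control.

If only the unfrozen samples work, assay fresh, or test snap-freezing with 10% glycerol and storing at −80 °C. If only the independent buffer works, replace your solutions. Look for omitted calcium or stray EGTA, since magnesium alone may not sustain ADP breakdown. That varies between preparations, so check by restoring calcium. If all four work but the old aliquot doesn't, suspect time in storage.

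If none works but apyrase does, compare your cells with an early passage of the spring lot at matched confluence, because activity varies with donor and passage. Remake the collection medium and check your spin speed too, as a harder spin can remove enzyme-bearing vesicles while barely changing total protein.

Before discarding the flasks, test ADP on a washed monolayer. Brisk breakdown there points to poor release or processing losses, while little breakdown points to the cells.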